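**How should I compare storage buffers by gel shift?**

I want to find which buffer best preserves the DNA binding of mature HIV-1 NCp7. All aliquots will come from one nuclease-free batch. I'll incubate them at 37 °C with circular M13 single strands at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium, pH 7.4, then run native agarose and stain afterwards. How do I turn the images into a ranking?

**Best answer**

Degradation of the DNA is the usual fear, but your nuclease-free batch takes care of that. Consider instead that you're inferring binding from the speed of a long, floppy molecule. Speed depends on shape as well as mass and charge, and a partner that ties distant segments together can remove more drag than it adds.

M13 is such a molecule, and NCp7 is such a partner. If you counted only material above the free band, your best-preserved aliquot could rank as dead.

On dilute circles with magnesium, near-saturating NCp7 compacts individual molecules, and they run ahead of free DNA. Your DNA is about 3 µM in nucleotides, so titrate each aliquot through 0.3–0.4 µM, roughly one protein per 8–10 nucleotides, with a fixed 30-minute incubation. Run a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours, including a protein-free lane.

Log smears and well signal separately, since they come from a later aggregation step favoured by excess protein, higher concentrations, low salt or magnesium, and linear DNA. Then rank the buffers by how little protein is needed to reach the fastest band.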